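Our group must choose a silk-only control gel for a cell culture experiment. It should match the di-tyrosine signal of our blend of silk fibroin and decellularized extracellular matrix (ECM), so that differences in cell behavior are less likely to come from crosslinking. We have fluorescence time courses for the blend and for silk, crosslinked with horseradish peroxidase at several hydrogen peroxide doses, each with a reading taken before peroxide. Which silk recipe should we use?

The match depends on what a reading contains. Write

F(t) = F(0) + C(t) − L(t),

where C is fluorescence gained through crosslinking and L is background lost. Baseline subtraction yields C − L, so matching on it could select an undercrosslinked control. In ECM, L can grow for roughly ten minutes and increases with peroxide. It is driven by enzyme and peroxide together, so a no-peroxide blank cannot supply it.

To expose L, run ECM alone at the blend's concentration, with enzyme and each peroxide dose. Locate the averaged trace's minimum, tmin, yourself, since the timing rests on limited evidence. If little is lost afterward,

E(t) = F(t) − F(tmin) ≈ C(t) − C(tmin).

Earlier on, C and L are inseparable, leaving only the net drop, D = F(0) − F(tmin).

If the components add, the baseline-subtracted blend and silk curves give B(t) ≈ S(t) + E(t), less any drop within the blend. Plot B beside that sum. Protection by silk and silk–ECM bonds would both raise B, so D is no exact correction.

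Therefore, choose a recipe using B's plateau, then again using that plateau plus D. If the choices differ, the match is unresolved, and you should carry both controls forward.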